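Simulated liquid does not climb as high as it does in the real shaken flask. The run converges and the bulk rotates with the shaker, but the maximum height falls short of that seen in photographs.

Most likely the photographs include the thin film left on the glass, which the simulation does not resolve. Compare the alpha = 0.5 surface with the edge of the bulk liquid, using lightly dyed water and a level camera with an exposure of 1/1000 s or less. If the gap remains, check these in order:

- The forcing may be too weak. Acceleration is the orbit radius times angular speed squared, so a 25 mm orbit at 250 rpm should give 8.6 m/s². Measure the real orbit with a pen fixed to the tray.
- The geometry may be wrong. Use inner dimensions, then compare resting levels at several fills. Check separately that the heel meets the cone at a tangent, since even a slight kink can lower the crest markedly, probably by disturbing the flow across it. The heel arc should span 90 degrees plus the cone's angle from vertical.
- The wall region may be poorly represented. Halve the cell size there, then separately try a contact angle of about 20 degrees for clean glass, since 90 degrees suppresses wetting. If your wall already wets well, expect little from adjusting the angle.
- Liquid may be missing or still spinning up. Confirm that volume holds within 1% and crest height is steady for five revolutions.

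The pattern helps separate these. Weak forcing flattens the whole surface, a kink tends to lower the crest and tail and leave a shoulder at the height of the join, and wall problems mainly affect the thin edge and tail. If none fits, check the viscosity and validate with water at a second speed.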